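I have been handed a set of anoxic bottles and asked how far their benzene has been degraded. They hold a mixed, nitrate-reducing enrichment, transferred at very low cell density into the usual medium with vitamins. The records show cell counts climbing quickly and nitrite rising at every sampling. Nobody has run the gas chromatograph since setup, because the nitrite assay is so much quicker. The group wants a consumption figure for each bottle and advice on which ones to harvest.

The usual approach is to divide nitrite by 15, or about 10 allowing for biomass, but that credits all nitrate reduction to benzene. After heavy dilution, other community members can grow first, apparently on the vitamins, and make several tenths of a millimolar nitrite while benzene sits untouched. Benzene loss tends to come when nitrite accumulation slows. So today I will report nitrate-reducing activity, with probably little or no benzene consumed.

Could I just subtract a background? No, because the later nitrite yield can be far below theory, and I could underestimate consumption severalfold.

What I need most is benzene measured by gas chromatography. I will sample many replicates, since some may finish before others start. I also need uninoculated controls for physical losses, benzene-free controls for background activity, and vitamin-free controls to test the additives, however dilute they look on paper.

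I will measure nitrate and nitrite in those same bottles, then plot nitrite against nitrate consumed and benzene against nitrite. I am looking for where nitrite drops below the one-for-one slope, and I must confirm that benzene loss begins there. No nitrite threshold borrowed from another culture will do.

For harvesting, I will group bottles by degradation stage, whatever their age. A dense bottle may have degraded nothing, so I will follow candidate degraders, such as Peptococcaceae, by multiplying their copy-number-corrected 16S fractions by total cell counts.

Last comes the attribution. Similar nitrite without benzene would point to other donors. Assuming denitrification, electrons accepted equal 2 × nitrite formed + 5 × (nitrate consumed − nitrite formed). I will compare the excess over benzene-free controls with 30 electrons per benzene lost, allowing for biomass.

The vitamins' role is inferred only from timing, and other donors may contribute, so I will keep that explanation tentative until I see the controls.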